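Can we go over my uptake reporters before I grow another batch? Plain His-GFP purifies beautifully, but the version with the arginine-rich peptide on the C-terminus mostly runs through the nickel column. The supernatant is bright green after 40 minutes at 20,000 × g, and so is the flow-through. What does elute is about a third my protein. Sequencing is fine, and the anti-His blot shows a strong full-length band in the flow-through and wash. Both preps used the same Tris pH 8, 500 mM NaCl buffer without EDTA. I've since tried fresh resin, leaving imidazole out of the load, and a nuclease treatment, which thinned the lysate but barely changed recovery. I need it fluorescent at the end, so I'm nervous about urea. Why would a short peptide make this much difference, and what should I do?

The arginines probably mask the tag in soluble aggregates or complexes with host proteins or RNA. Your nuclease test doesn't exclude RNA: 500 mM NaCl inhibits most nucleases, and thinning only shows that long DNA was cut.

Try sarkosyl first, a mild detergent that can restore capture while leaving GFP fluorescent. Mix a little unspun lysate, with protease inhibitors, in 0.2% sarkosyl for 15 to 18 hours at room temperature. Spin, filter, load and wash normally, then elute with 500 mM imidazole plus 0.2% sarkosyl. Compare recovery with untreated lysate.

Otherwise, split your green flow-through, try these on a little resin, and compare bound fluorescence:

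- Raise NaCl to 1.5 M for binding and washing.
- At 1 M NaCl, add neutralised polyethyleneimine to 0.1% and spin out the nucleic acid, checking that the green stays soluble.
- Add 2 M urea against aggregation. Folded GFP tolerates this well.

Dialyse out sarkosyl, then polish by cation exchange, also your fallback capture step after nucleic acid removal. Before uptake assays, check for clipping and aggregation, compare brightness per mole and A260/A280 against plain GFP, and remove any polyethyleneimine thoroughly, since it promotes uptake itself.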